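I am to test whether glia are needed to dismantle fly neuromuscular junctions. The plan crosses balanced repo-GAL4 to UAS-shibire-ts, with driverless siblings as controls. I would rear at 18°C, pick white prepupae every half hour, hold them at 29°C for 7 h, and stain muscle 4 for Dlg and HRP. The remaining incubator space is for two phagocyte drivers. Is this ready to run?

Uneven ages would be the usual worry, but the white prepupal stage is brief and I am timing from it.

What bothers me is that an established stock is assumed normal for a process nobody chose it for. Such stocks carry their own defects, which pass for findings. Some cultured fly cells admit clock proteins to the nucleus slowly, probably for want of a transport factor, and the delay can be mistaken for the clock's.

Here only the experimental animals get the driver chromosome. Anything it does to dismantling will be credited to shibire, inflating the glial requirement.

And repo-GAL4 by itself can leave 50–70% of junctions postsynaptically arrested at this time and temperature, for unknown reasons, while UAS-only animals look nearly normal. Even 75% arrest might be all background.

So I must add driver × background strain now, postponing the phagocytes if necessary. I'll shift all three genotypes together and subtract the higher control, keeping Dlg and HRP scores separate. If my driver's baseline is high, I'll backcross or replace it.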